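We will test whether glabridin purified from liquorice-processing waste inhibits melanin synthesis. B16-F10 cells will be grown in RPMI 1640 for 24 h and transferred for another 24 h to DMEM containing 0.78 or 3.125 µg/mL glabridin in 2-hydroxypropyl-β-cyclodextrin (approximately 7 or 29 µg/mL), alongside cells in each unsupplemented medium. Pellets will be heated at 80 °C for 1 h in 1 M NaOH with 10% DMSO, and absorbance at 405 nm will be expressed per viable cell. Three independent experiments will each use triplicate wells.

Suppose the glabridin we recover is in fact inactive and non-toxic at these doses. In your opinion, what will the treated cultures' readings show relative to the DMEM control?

Let's take away glabridin's activity and see what still separates the wells. We have a medium change, a cyclodextrin carrier and a pigment measurement. DMEM contains roughly three to four times as much tyrosine as RPMI and generally encourages B16-F10 cells to make melanin. But our treated cultures and DMEM control both undergo that switch, so both should darken.

The carrier is the unmatched ingredient, and cyclodextrins can extract membrane cholesterol, which could affect pigmentation. So we put numbers on it. At roughly 1,400 g/mol, 7 and 29 µg/mL correspond to about 5 and 20 µM. Substantial cholesterol extraction usually takes millimolar concentrations, some fifty times our top dose or more. Could it instead trap the melanin precursor? DMEM has about 400 µM tyrosine, so even perfect one-to-one binding would remove only 5%, and actual binding is weak. A carrier-only well would document this, but we have little reason to expect a shift.

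Then we ask whether the added material could contribute to absorbance. Glabridin absorbs mainly in the ultraviolet, and although hot alkali can turn phenolics coloured, we start with at most about 10 µM and discard most of it with the medium. That leaves very little to compete with the pellet's melanin. With no toxicity, dividing by viable cell number should not introduce a difference either.

So we expect both treated cultures to read about the same as the DMEM control, near 100% in absorbance per viable cell, with no dose-related decline. All three should probably read above the cells kept in RPMI, reflecting the medium's effect on pigmentation.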